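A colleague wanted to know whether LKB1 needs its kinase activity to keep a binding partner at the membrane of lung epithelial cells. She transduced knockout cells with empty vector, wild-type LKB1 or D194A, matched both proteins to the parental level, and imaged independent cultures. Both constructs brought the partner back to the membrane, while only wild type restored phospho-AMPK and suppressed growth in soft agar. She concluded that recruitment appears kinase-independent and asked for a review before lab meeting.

Her reading is sound. Rescue by a supposedly dead kinase misleads when the mutant retains enough activity to drive a sensitive response. That is a real concern with LKB1 K78I, which reportedly keeps about a tenth of normal activity. She used D194A, however, which lacks the magnesium-binding aspartate and is the appropriate inactive allele. Her phospho-AMPK blot agrees with that. She can finish the analysis in the ordinary way.

First, she should quantify membrane enrichment of the partner in each culture, treating independent cultures as the replicates. The LKB1 and phospho-AMPK blots belong beside these measurements, so that readers can see expression and activity together.

Second, she should calculate the rescue fraction as (D194A − empty vector)/(wild type − empty vector) and give its uncertainty. A value near one means that the mutant recruits the partner about as well as wild type, and a value near zero means that it behaves like the knockout.

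Third, she should repeat the calculation separately for colony growth. One protein can perform one job through binding and another through catalysis, so the two readouts need not agree.

Fourth, if she also wants to attribute growth suppression to catalysis, she should confirm that D194A localizes normally and binds STRAD and MO25. This is the usual check on any failure to rescue, since a mutation can disturb some interactions while sparing others. The recruitment claim rests on a successful rescue and does not have to wait for it.

Finally, she can state the conclusion as drafted: an inactive allele restores recruitment at normal protein levels, which supports a kinase-independent function in these cells. She needs no additional catalytic mutant before presenting it.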